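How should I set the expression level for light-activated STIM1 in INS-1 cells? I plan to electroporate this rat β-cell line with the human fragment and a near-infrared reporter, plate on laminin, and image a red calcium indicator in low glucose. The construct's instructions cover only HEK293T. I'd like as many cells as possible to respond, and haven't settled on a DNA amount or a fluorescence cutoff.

Best answer. You can dial up the protein you deliver, but its effect passes through another whose abundance you don't know. With that kind of dependence, there is no guarantee that the dose curve rises and levels off. It can turn downward when the two get out of proportion.

The unknown for you is the supply of Orai channels in INS-1. In another β-cell line, HIT-T15, this sort of actuator gives weaker responses at higher expression, although it works in virtually all expressing HEK293T cells. Too much actuator per channel is a plausible but unproven explanation. Evidence from one line makes this only a suspicion for yours, but if it holds, plentiful DNA and a high cutoff would leave you studying your worst responders.

Settle it with a pilot covering everything from barely detectable to very bright cells, nonresponders included. Take an unstimulated baseline, then plot both that and (F − F0)/F0 near 100 seconds against reporter intensity. In parallel, try the fragment with human Orai1 on a single transcript, since supplying the matching channel makes HIT-T15 responses largely independent of expression. If the fragment alone slopes downward, either reduce the DNA or move to the paired construct, after checking that it restores responses in your bright cells.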